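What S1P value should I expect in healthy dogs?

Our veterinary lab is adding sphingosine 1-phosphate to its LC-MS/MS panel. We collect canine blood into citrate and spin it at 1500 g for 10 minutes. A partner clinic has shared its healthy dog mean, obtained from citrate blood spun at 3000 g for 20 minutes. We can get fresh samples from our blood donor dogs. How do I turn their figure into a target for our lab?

Count the platelets left by each protocol before you adjust anything. Platelets store S1P, and labs using similar settings can leave very different numbers behind. If your plasma is platelet-rich, it may read far above theirs.

If both preparations are platelet-poor, yours may actually read lower. In human citrate plasma, 2000 g or more for 20 minutes can push S1P slightly above the level obtained with 1000–2000 g for 10 minutes. Leakage from compressed red cells is a possible, unproven explanation. Raising the target just because your spin is gentler could therefore move it the wrong way. The human evidence is thin and labs disagree, so you need to verify this in dogs.

1. Fix your settings and spin straight after collection. If many platelets remain, re-spin the separated plasma at 15,000 g for 10 minutes before freezing, and count again.
2. Once counts confirm removal in both preparations, you can pencil in 0.9 times their mean. That is only a guess.
3. Divide each dog's fresh blood between your final protocol and theirs. Calculate d = ln(yours/theirs) for each dog, then multiply their mean by exp(mean(d)). The factor's 95% confidence interval is exp(mean(d) ± t × SD(d)/√n), for n dogs and n − 1 degrees of freedom.
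4. Make sure both labs handle the nominal 10% citrate dilution alike, since a mismatch could rival the spin effect.
5. For methanol precipitation, use co-eluting deuterated S1P, as C17-S1P can experience different ion suppression. Make calibrators in fatty-acid-free albumin, since pure methanol standards can read low.
6. If you can measure canine apolipoprotein M, check its Spearman correlation with S1P. Healthy humans give roughly 0.6, though dogs may differ. High S1P with weak correlation suggests platelets or clotting, but good correlation cannot exclude a hard-spin bias.

Keep serum out of this comparison, because clotting can roughly double S1P.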